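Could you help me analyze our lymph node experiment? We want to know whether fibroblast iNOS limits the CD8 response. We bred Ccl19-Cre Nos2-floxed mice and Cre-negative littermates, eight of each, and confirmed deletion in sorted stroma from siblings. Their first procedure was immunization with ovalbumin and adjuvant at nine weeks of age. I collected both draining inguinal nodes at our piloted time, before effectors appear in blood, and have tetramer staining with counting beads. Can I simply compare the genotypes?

A hasty comparison of tetramer percentages could misstate the size of the response, because percentages also move with the other cells in the node. Use your beads to get absolute numbers, and then compare the genotypes directly.

There is a particular worry when iNOS-deficient mice serve as irradiated marrow recipients. Their inflamed nodes can fail to trap lymphocytes, making weak recruitment look like weak division. Immunization was your animals' first procedure, so they were never irradiated, and you need no chimera controls.

1. Calculate specific cells as tetramer-positive events divided by bead events, multiplied by beads added. Correct for the fraction of the sample stained.
2. Sum the two nodes, so that each mouse contributes one value.
3. Compare log counts between genotypes, including litter or harvest day if these varied.
4. Back-transform the difference and report the fold change with its 95% confidence interval.

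Higher counts in Cre-positive mice would support the idea that iNOS in the targeted stroma restrains the response. A wide interval spanning one would be inconclusive.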